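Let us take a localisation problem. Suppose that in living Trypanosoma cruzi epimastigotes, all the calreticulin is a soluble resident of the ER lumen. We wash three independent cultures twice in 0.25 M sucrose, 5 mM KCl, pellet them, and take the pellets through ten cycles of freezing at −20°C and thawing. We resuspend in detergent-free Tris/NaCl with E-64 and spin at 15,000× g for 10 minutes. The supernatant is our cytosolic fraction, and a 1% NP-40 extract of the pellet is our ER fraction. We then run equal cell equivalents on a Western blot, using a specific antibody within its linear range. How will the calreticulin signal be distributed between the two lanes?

The antibody will report calreticulin wherever it ends up after handling, so I need to ask whether anything other than cytosolic residence could put it in the supernatant. Here there is no cytosolic calreticulin at all, and a clean result depends on opening the plasma membrane while leaving the ER sealed.

A single gentle freeze and thaw might approximate that, but ten cycles is a thorough lysis procedure. Each slow freeze at −20°C grows ice crystals, concentrates solutes and stresses internal membranes as well as the cell surface. Residual sucrose offers some protection, but it would have to be nearly complete to keep this protein inside. As a rough illustration, losing only 10% of the remaining luminal contents per cycle releases about 65% overall. Calreticulin has no membrane anchor, and its retrieval signal will not hold it in a ruptured compartment. Leaving out detergent therefore does not keep it in the pellet.

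I also wonder about the spin. Ten minutes at 15,000× g brings down cell ghosts and large membranes, but small ER vesicles generally need something nearer 100,000× g. Even calreticulin that remains enclosed could therefore appear in the cytosolic lane. Some ER will stay trapped within the microtubule corset, and some will reseal, so I would still expect a pellet band. E-64 limits proteolysis but prevents neither route into the supernatant.

I therefore expect substantial signal in the "cytosolic" lane, probably the majority, with the remainder in the NP-40 extract. The exact split needs measuring, but that supernatant band would be entirely a preparation artefact, and it could reproduce well across all three cultures. To recover the true localisation, I would titrate digitonin to release a cytosolic marker while retaining a soluble luminal marker such as BiP. An ER membrane marker would be inadequate, because it could pellet normally after the lumen had emptied.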